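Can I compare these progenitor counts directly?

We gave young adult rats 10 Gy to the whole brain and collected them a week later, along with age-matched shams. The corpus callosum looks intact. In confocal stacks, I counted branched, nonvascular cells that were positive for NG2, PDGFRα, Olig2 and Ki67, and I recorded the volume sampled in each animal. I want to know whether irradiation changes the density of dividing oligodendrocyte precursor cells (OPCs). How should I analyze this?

Most people would divide each rat's count by its sampled volume and compare the groups, and that is the right approach here.

Trouble arises when a dividing cell is called an OPC on the strength of NG2 and shape alone. Microglia can label for NG2 and keep their branches while dividing, even in tissue with no lesion. A week after 10 Gy, young adult rats have roughly eight times the usual density of dividing microglia, so a count based only on NG2 and Ki67 tends to exaggerate the response until Iba1+ cells are removed.

However, you also required PDGFRα and Olig2 in every cell. That combination already excludes microglia, so you need no further stain or correction.

Calculate dividing OPCs per cubic millimeter for each animal, and compare irradiated rats with shams using the rat as the experimental unit. Give the fold change with its confidence interval, stating the region, age and time point. Describe the outcome as OPC proliferation, since Ki67 cannot show whether the population grew or made oligodendrocytes.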